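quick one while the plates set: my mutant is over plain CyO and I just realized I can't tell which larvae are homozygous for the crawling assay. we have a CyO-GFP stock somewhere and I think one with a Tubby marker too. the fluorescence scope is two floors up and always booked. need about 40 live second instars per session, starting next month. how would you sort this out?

Rebalance over CyO-GFP, starting now, and sort at your own bench with a blue LED and filter. Tubby is unreliable in second instars, and it's usually on TM6B, which balances the wrong chromosome.

1. Find the GFP stock and check that its second instars glow clearly. A royal blue lamp with a matching yellow longpass filter on your dissecting scope usually works for bright markers, and NIGHTSEA sells a ready-made adapter.
2. Cross mutant/CyO virgins to males carrying CyO-GFP over a dominant marker such as Sco.
3. Keep Curly, GFP-positive offspring lacking that marker and intercross them. Two generations take about three weeks at 25°C, so set up several vials.
4. Collect eggs for four hours and pick GFP-negative larvae about 55 to 65 hours later. Only a quarter of eggs will be homozygous, so allow 250 to 300 per session, or more if the mutant is sickly.

Stage by mouth hooks or spiracles in case the mutants lag, and give controls the same light exposure and recovery time. Check your first sort upstairs to confirm you aren't missing dim heterozygotes.

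If the lamp isn't good enough, book a recurring half hour upstairs now. If your Tubby stock turns out to be a CyO-Tb, it's a good alternative provided you can switch to third instars.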